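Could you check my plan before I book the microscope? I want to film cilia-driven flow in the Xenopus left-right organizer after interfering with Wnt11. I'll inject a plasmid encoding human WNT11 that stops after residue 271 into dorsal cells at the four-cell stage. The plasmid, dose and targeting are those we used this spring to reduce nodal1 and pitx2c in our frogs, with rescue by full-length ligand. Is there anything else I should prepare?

Go ahead with that plasmid. Comparing neighboring truncations matters when an endpoint is newly copied between orthologs, because the matching cut may inhibit poorly. Although yours is a human protein in frogs, your spring work already validated it under these very conditions.

Prepare control, inhibitor and rescue groups from each clutch, with a tracer to confirm targeting. Film stage-matched explants with intact organizers, and compare bead speed and direction blind. Raise some siblings to confirm the usual increase in absent pitx2c. You need no new constructs.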